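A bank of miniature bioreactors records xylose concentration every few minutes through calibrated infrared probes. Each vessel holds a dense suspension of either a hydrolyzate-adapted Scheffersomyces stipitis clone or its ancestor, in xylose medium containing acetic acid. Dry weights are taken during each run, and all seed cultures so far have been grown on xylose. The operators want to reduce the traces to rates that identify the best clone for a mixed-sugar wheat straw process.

Consider how a trace arises. Approximate a culture as consuming nothing during an induction lag L, then consuming xylose at its induced specific rate r. With nearly constant biomass X, the concentration drop by a later time T is

ΔS = rX(T − L).

The measured specific uptake is therefore

q = ΔS/(TX) = r(1 − L/T).

Xylose-grown seed is already induced, so L is near zero and q reports r. Glucose-grown seed must induce under acid stress, as cells in the straw process will, so q reflects both terms. If adaptation shortened L while slightly lowering r, a clone can trail its ancestor from xylose seed yet lead from glucose seed. No probe can recover a lag that the seed culture removed. Conversely, a long lag can mask a gain in r. Two unknowns call for two measurements.

1. Grow every clone and the ancestor in two defined media differing only in sugar, 50 g/L glucose or xylose.
2. Harvest at the same growth stage with sugar remaining, because glucose exhaustion can relieve repression and shrink L. Wash without sugar and pitch promptly at OD 40–50.
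3. Run both seeds in 60–75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. The acid-free vessels distinguish generally faster switching from acid-tolerant switching.
4. Compute q using mean biomass and one T, counted from pitching and ending before any vessel exhausts its xylose. Record ethanol yield.
5. Rank against the ancestor within each seed sugar, and test the strain × preculture interaction before pooling. The switching index, q(glucose-grown)/q(xylose-grown), approximates 1 − L/T in this simple model.
6. Where rankings conflict, follow the glucose-grown one for this process. The xylose-grown one suits induced cells entering low-glucose liquor.
7. Confirm finalists in real hydrolyzate, including volumetric rates, since fast cells may grow poorly.

The algebra shows that reversal is possible. Evidence for it is limited and its mechanism is unsettled, so let the paired runs decide for these clones.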